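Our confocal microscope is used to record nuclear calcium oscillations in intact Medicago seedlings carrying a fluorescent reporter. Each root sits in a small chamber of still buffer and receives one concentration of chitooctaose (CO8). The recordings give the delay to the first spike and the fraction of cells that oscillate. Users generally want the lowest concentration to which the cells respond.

1. Incubate the mounted root for 30 minutes in 1 mM acetazolamide to inhibit its chitinases. Unchecked, these enzymes can halve the CO8 in about 10 minutes, and fragments shorter than four residues trigger no oscillations. A silent cell may simply have lost its stimulus.
2. Deliver CO8 in buffer that also contains 1 mM acetazolamide, and leave it there throughout imaging. Do not rely on washing or pretreatment alone, because the root goes on releasing enzymes. With CO8 lasting longer, expect earlier spiking and responses at lower doses. The same protection increases the oxidative burst.
3. Repeat every dose on other roots without inhibitor, matching pH and DMSO at a target of 0.1%. These show the natural response, including breakdown.
4. Image roots given inhibitor alone, which should not oscillate. Also check its effect on a non-chitin response, such as the flg22 burst, because it inhibits carbonic anhydrases too.
5. Report delays and responding fractions for both series. Call the thresholds apparent, because some loss persists and varies with root size and chamber volume.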